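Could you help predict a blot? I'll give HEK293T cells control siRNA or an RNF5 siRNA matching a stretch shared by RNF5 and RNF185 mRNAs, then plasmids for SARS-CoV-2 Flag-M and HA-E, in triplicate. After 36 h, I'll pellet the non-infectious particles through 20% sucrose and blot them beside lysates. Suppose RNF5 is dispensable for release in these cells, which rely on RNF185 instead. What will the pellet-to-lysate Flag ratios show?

The prediction depends on which proteins the siRNA removes. Loss of RNF5 alone would leave release unchanged under the stated assumption. However, the silencing complex recognises sequence, and this target is also present in RNF185 mRNA. A full match should direct cleavage of both transcripts, typically reducing each by roughly 70–90%. The silencing machinery is unlikely to run short, since each loaded complex cuts repeatedly and two modestly expressed transcripts are a small burden.

RNF185 protein might nevertheless outlast the experiment. Its mRNA should fall within about a day, and HEK293T cells divide roughly daily. Assuming plasmids follow the siRNA by 24 hours, harvest comes about 60 hours into silencing, with most particles made during the final day. Dilution alone would by then bring even a stable protein to roughly a third to a half of normal, and turnover would lower it further. Release would be spared only if that remainder sufficed, which is possible for an enzyme but less likely when overexpressed viral proteins place heavy demand on it.

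Detection also matters, because M and E without nucleocapsid may release only a small fraction of total M, perhaps a few percent or less. Background from vesicles or debris would compress a difference, but would hide it only if it made up most of the control pellet signal. Loading a much larger share of pellet than lysate, with unsaturated exposures, should keep the comparison usable.

The pellet-to-lysate Flag ratio should therefore be lower with the RNF5 siRNA than with control, perhaps by roughly half or more, with lysate Flag-M broadly preserved. This would look like a requirement for RNF5 while actually reflecting loss of RNF185. Both transcripts should be measured, and the experiment repeated with siRNAs unique to each. Only RNF185 depletion should lower the ratio, and siRNA-resistant RNF185, but not RNF5, should rescue the shared knockdown.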